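Dairy lactoferrin powder can stop yeast growing at a small fraction of the dose needed with the pure, intact protein, even when both bind similar amounts of iron. The powder probably owes its advantage to potent protein fragments. More generally, a refining step can discard something that was doing useful work, while the name on the jar stays the same.

**Exercise**

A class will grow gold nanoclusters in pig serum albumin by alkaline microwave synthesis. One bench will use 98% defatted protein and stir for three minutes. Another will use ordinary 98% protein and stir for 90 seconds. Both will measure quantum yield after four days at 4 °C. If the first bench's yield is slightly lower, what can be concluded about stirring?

**Solution**

The benches use differently refined versions of one protein, so any contribution from the material removed is mixed up with the intended variable. Defatted albumin corresponds to pure lactoferrin, and its missing fatty acids to the fragments. Longer stirring could be blamed for a loss that came with the bottle, so no conclusion about stirring follows.

The match has a limit, because cruder protein is no remedy here. With bovine albumin, a 96% grade gives dimmer clusters than either 98% grade. Bound fatty acids, however, modestly raise the yield, and six palmitic acids per defatted molecule add about a quarter, even immediately after synthesis.

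Repeat both stirring times with one bottle of ≥98% albumin that has not been defatted. To learn whether pig albumin responds as bovine does, divide a fresh defatted batch and add 0, 1, 2 and 6 equivalents of palmitic acid, with equal ethanol. If it does, yield should climb with dose.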